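A physiologist used to mouse retina would assume that a square of chick retina is as good as a disc. Yet corners tend to start a spreading electrical disturbance, probably from minor injury, that can silence light responses throughout the piece. What looks like poor tissue is living tissue reacting to its preparation, as cells of many kinds do.

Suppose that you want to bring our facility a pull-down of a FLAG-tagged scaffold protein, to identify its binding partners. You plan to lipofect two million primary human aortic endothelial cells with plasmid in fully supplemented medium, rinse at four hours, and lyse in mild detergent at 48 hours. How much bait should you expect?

Your cells also undergo something just before they must perform, since they receive a load of foreign DNA. Where the cut probably sets off a wave, the plasmid probably sets off cGAS–STING signalling, and the function suppressed is transgene expression. Expect little bait, perhaps barely detectable. Real partners could then fall below our detection limit and be scored as absent.

The retina can be spared its trigger by cutting a rounded piece. Your trigger is indispensable, so we advise interrupting the response with MRT67307, an inhibitor of the downstream kinases TBK1 and IKKε. In these cells it yields about four to five times as much transgene protein, even with all supplements present.

Use 5 µg of DNA for your two million cells. Bring the inhibitor to 5 µM immediately before adding complexes, and include it again after the four-hour rinse. Wash it away at 24 hours, as longer treatment adds nothing. Lyse at 48 hours, and blot for bait before submitting the sample.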